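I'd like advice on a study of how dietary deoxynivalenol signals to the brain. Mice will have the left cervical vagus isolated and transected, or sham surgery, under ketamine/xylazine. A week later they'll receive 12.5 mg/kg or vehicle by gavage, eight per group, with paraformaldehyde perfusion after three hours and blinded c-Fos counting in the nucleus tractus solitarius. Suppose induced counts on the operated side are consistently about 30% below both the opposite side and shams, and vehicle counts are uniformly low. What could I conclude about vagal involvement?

Vagal afferents end mainly in the nucleus tractus solitarius on their own side, so a vagal contribution should appear as a deficit on the cut side. Your result fits that pattern. The opposite side controls for dose and absorption within each mouse, the shams control for surgery, and the low vehicle counts show that the operation itself is not driving c-Fos.

An incomplete cut could leave fibres carrying gut signals, but the cervical vagus is a discrete trunk divided under direct view, and a week is too short for reconnection. Spared fibres would also shrink the difference, so they could not have produced your consistent deficit.

The remaining 70% could reflect crossed input from the intact right vagus or circulating signals acting through the area postrema, so 30% is not an estimate of the total vagal share.

You could conclude that vagal input contributes to deoxynivalenol-induced activation of this nucleus, with an intact left vagus needed for about 30% of the response on that side at this dose and time.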